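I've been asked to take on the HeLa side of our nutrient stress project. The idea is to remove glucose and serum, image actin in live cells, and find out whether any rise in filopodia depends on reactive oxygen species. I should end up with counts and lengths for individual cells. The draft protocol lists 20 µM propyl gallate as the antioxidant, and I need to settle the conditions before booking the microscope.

I don't want the answer resting on that compound alone. In starved U2OS cells, 20 µM propyl gallate increases filopodia number, although the response depends on H₂O₂ and catalase strongly inhibits it. That enhancement isn't established in HeLa, so I'll keep the compound and run catalase beside it. Otherwise I couldn't tell an oxidant-independent response from an unsuitable antioxidant.

First, I'll label actin with LifeAct and seed four main groups: fed, starved with vehicle, starved with propyl gallate, and starved with catalase. I'll borrow 60 µg/mL from the U2OS conditions as my starting enzyme concentration and match the solvent throughout.

To starve the cells, I'll wash twice with PBS and leave them for two hours in glucose-free DMEM plus 20 mM HEPES and 5 mg/mL BSA. An additional dish will get heat-inactivated catalase, in case protein alone matters. Another will get its glucose back, to separate the two things I'm withdrawing.

I'll also give fed cells H₂O₂, starting at 0.2 mM for two hours, to see whether peroxide can produce the response by itself. Then I'll score coded images, keeping number and length apart so that a change in one isn't hidden by the other.

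With the starvation increase measured against the fed group, my next move follows from the inhibitors. If catalase reduces it and propyl gallate doesn't, I'll strike propyl gallate from our dependence tests and continue with the enzyme. If both reduce it, propyl gallate stays in the protocol. If neither does, I'll confirm that our catalase blocks the effect of added H₂O₂, and then test intracellular reactive oxygen species before ruling oxidants out.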